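A stepped polymer film that flattens quickly on a nonstick coating is easily misread as unusually runny. Much of its speed can come from sliding over the surface. A model that forbids sliding still matches the profile, but returns a viscosity several times too low.

Equally, density beside a reacting group in an enzyme crystal can pass for an intermediate when the product has been modelled in the wrong pose. The intermediate fits well because it fills the gap. Both analyses achieve agreement by giving a real signal to the wrong owner.

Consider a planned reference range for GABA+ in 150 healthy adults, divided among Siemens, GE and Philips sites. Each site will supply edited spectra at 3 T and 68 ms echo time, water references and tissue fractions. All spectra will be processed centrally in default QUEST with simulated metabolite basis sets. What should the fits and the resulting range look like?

This model also decides beforehand which sources exist, so unlisted ones are liable to be misassigned. Macromolecules are the forbidden sliding, and GABA, like the intermediate, can fill the gap. It probably broadens over both them and an unexplained 3.2 ppm feature, which happens to be strongest in Siemens data. Expect clean residuals, high Siemens values and a range widened by the analysis.

Such tidy fits can reflect individual differences worse than constrained fits with leftover peaks. Add a 14 Hz, two-proton Gaussian at 3.0 ppm, hold the baseline stiff, and report Gaussian plus GABA. For each vendor, verify that neither mean component covers 3.2 ppm. Then take water-referenced estimates without tissue correction, multiply by the global median over the site median, and compare methods by rank correlation with grey matter fraction.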